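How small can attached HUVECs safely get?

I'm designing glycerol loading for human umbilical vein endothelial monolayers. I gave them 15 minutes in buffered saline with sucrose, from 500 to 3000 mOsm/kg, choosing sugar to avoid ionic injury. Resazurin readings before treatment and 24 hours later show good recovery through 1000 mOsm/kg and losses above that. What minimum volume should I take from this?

Best answer: You need a salt curve before deciding. Sugar does not necessarily isolate shrinkage, because sucrose can hurt attached endothelium more than NaCl at the same nominal osmolality. Your plate may therefore understate tolerance. Not every lab finds this, so test your HUVECs with both solutes side by side in one buffer, confirming the match with an osmometer. For 1500 mOsm/kg, supplement isotonic saline with about 375 g sucrose or 38 g NaCl per kilogram of water. Pick a level that both series tolerate. Isotonic osmolality over that level gives your minimum fraction of osmotically active volume.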